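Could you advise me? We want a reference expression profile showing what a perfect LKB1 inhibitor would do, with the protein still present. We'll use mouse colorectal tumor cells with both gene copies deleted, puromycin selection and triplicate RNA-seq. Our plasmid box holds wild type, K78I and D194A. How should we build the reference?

Endogenous LKB1 would be the usual worry, but your deletion removes it.

The delicate part is letting a small alteration represent total shutdown. Whatever is nominally stopped often continues weakly, and a sensitive readout registers it. People told to stop compensating for a rotated cursor probably keep aiming a little, which gets counted as unconscious learning.

Your readout is transcription, so any surviving catalysis could make the reference resemble wild type, and you would omit genes that a perfect inhibitor changes.

Build it with D194A, which resembles the knockout transcriptionally. K78I, though called kinase-dead, reportedly keeps about 10% activity and gives a nearly wild-type profile, probably because little activity is needed. Run D194A beside wild type at matched protein levels, with empty vector. Confirm that its phospho-SIK matches empty vector, using wild-type lysate diluted into knockout lysate to show detection below 10%.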